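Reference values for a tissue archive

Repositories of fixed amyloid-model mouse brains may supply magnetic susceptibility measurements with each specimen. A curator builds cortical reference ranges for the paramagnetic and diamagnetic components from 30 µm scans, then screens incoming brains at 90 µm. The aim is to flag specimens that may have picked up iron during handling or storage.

Enlarging voxels from 30 to 90 µm tilts DECOMPOSE-QSM results in such cortex: the paramagnetic mean increases while diamagnetic magnitude decreases. Because the components do not cancel down together, sound specimens could appear contaminated. Rebuild the ranges at the screening resolution. Crop the reference k-space to 90 µm over the original field of view, then repeat unwrapping, background removal, per-echo inversion and decomposition with unchanged physical kernel sizes. Smoothing finished maps is insufficient. Evidence is sparse, so measure the shift locally, and retest it for other tissues.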